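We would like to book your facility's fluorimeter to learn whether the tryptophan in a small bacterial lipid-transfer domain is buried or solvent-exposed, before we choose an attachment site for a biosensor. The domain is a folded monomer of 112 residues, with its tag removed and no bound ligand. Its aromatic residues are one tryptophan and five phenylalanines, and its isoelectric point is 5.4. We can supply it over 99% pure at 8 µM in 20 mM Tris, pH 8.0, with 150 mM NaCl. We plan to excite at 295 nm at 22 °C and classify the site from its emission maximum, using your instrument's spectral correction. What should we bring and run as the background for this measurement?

With one tryptophan and no tyrosine, your domain should give an easily assigned spectrum. The five phenylalanines absorb essentially nothing at 295 nm, so there is no competing protein emission that would justify making a tryptophan-free mutant as a background. With the tag removed, no ligand and purity above 99%, there is also little reason to expect another significant fluorophore.

At 8 µM, absorbance at 295 nm should be only around 0.01 to 0.02 in a one-centimetre cell, so inner filtering is negligible. A lipid-binding protein might raise concern about aggregation and scatter, but yours is a folded monomer, well above its isoelectric point and in moderate salt. Tris changes pH with temperature, though hardly enough to matter at a steady 22 °C, and neither it nor NaCl should fluoresce appreciably.

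The background that does matter comes from water. Excitation at 295 nm puts its Raman band near 328 nm, just where a buried tryptophan emits. Left in, it could pull the apparent maximum towards the blue. Because your dilute sample absorbs so little, that band should be practically identical in sample and buffer, and ordinary subtraction will remove it. Spectral correction deals with the instrument's wavelength response, so you need both steps.

After subtraction and correction, a maximum around 330 nm or below suggests burial, one near 350 nm suggests exposure, and intermediate values suggest partial exposure. Strictly, this reports the polarity around the tryptophan, which is a reasonable guide for your purpose.

Bring a few millilitres of matched, protein-free buffer, ideally from the final dialysis or gel filtration, and use that as your background. Scan it and the protein from 305 to 450 nm in the same quartz cuvette with identical settings, subtract, and read the corrected maximum. Just check that no narrow bump or dip remains near 328 nm. I am very confident that this plain buffer blank is all you need.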